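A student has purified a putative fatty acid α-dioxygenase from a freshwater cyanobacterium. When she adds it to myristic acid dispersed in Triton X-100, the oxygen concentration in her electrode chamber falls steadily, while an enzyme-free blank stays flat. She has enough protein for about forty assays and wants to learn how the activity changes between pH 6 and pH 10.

**1. The usual approach is one universal buffer throughout, but it can create a false optimum. Why?**

Every ingredient is present at every pH. Such mixtures commonly include phosphate, which can greatly reduce α-dioxygenase activity. Since the effect may depend on protonation, even a normalized curve can have the wrong shape.

**2. What should she put in the chamber instead?**

She should begin with 0.1 M acetate (pH 6), Tris–HCl (pH 7, 8 and 9) and glycine–NaOH (pH 9 and 10), each adjusted at assay temperature. She should measure replicate initial rates and confirm that the pH holds. PIPES, HEPES and MOPS are poor first choices because they too can inhibit.

**3. How can she distinguish a buffer effect from a pH effect?**

She changes the buffer while keeping pH fixed, starting with Tris against glycine at pH 9. A gap larger than her scatter implicates the buffer and should remain visible on the plot. Any sharp maximum needs confirming in another buffer. These checks matter because little is known about most homologues.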